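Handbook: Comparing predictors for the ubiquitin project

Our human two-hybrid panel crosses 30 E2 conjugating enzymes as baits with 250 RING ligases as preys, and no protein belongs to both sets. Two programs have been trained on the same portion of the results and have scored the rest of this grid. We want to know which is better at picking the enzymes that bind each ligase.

Pooled rankings mislead when they contain self-pairs, which are positive far more often than other pairs. Here baits and preys are separate sets, so no candidate pairs a protein with itself. Use the ordinary comparison.

1. Rank the same held-out pairs with both programs, so that neither gains from training examples.
2. Calculate precision as hits in the top K divided by K, setting K to our bench capacity.
3. Compare precision-recall areas too, so that one cutoff does not decide everything.

A consistent lead means better partner finding on this grid.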